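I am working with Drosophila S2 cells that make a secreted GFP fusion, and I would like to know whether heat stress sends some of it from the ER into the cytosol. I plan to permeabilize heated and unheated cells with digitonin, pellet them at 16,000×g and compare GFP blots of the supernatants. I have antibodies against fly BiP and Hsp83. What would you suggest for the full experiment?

The standard approach calls a supernatant cytosolic once BiP is absent, but that overlooks secretory vesicles too small to pellet at 16,000×g. Heat could change their cargo load without freeing any GFP, so that fraction gives only a maximum for free protein extracted.

First retitrate digitonin for S2 cells until Hsp83 is released and BiP retained. For each condition, reserve the pellet and part of the supernatant. Most importantly, centrifuge what remains at 100,000×g for half an hour at 4°C. Follow the fly counterpart of ERGIC-53, or another validated vesicle marker, to confirm clearance.

Because folded GFP resists trypsin, test accessibility by immunodepleting both supernatants with anti-GFP without detergent, alongside an irrelevant antibody. Free fusion is removed, while enclosed fusion stays behind.

Compare conditions by dividing the high-speed supernatant signal by its sum with both pellets, on a per-cell basis. Heat can produce cytosolic aggregates, which this ratio excludes, so examine the pellets by flotation. Confirm signal peptide cleavage too, since stress may impair ER entry.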